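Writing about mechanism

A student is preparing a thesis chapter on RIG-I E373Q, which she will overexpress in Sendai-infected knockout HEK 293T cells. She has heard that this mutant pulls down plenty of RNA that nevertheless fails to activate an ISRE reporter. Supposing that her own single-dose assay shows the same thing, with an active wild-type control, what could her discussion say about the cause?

She can state the effect firmly. The mutant recovers about three times the RNA, and that RNA is inactive at a dose where wild type's stimulates. She can also say that in uninfected cells E373Q accumulates on ribosomal RNA because it binds ATP without the hydrolysis that displaces the normal protein.

Extending this to infected cells is an inference. A fair sentence would be: "Host RNA probably occupies E373Q in place of viral RNA, although dilution, or suppression of infection by constitutive signaling, could also account for the loss."

Stronger wording requires more than one dose. To write "dilution alone is insufficient," she must show that wild-type RNA still stimulates after dilution by the yield difference, with uninfected-cell RNA keeping the mass constant. Mixing the pulldowns addresses reporter inhibition. To write "capture is reduced," she needs RT-qPCR showing equal viral RNA in the inputs and less per recovered protein in the mutant pulldown. A lower input would instead point toward suppressed infection.

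With the reporter assay alone, she should report the inactivity as a finding and offer competition as its probable explanation.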